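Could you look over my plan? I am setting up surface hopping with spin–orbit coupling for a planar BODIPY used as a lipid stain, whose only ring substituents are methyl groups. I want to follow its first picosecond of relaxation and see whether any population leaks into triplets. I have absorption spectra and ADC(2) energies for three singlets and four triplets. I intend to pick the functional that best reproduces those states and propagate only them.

Your plan is suitable. A much wider benchmark is needed when iodine is bonded to the π system, because high lone-pair charge-transfer states then carry very large spin–orbit couplings, and functionals with little exact exchange put them too low. Your ring carries only methyl groups, and the fluorines on boron are too light to play that role. There are no iodine lone-pair or C–I antibonding states to look for.

Go ahead and compare functionals on the singlets and triplets you have. Keep the basis consistent, match states by their orbitals, and use the Tamm–Dancoff approximation in the benchmark if you will use it in the trajectories. Choose the functional that best reproduces the ordering and singlet–triplet gaps, and confirm that it behaves sensibly on the way to the S1 minimum. Then sample starting geometries and propagate the states accessible at your excitation energy.

Expect small couplings and essentially no triplet population within a picosecond. That is normal for a strongly fluorescent dye, although such a short run cannot give its eventual triplet yield.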